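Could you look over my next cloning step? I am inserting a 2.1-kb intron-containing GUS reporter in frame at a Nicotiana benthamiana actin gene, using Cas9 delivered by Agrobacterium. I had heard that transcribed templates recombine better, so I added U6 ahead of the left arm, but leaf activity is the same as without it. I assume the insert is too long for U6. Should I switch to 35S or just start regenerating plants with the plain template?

Try moving U6 before you do either. Your result applies only to a left-end promoter reading forward. Outside the right arm, reading backward, U6 can give a severalfold gain even with an insert of about your size. It is meant to open the duplex, and a short transcript may suffice. The plain template could cost you months and give no lines.

Clone that reverse version to match your other two, with guide sites around each complete module for release. Infiltrate all three with the same Cas9 and guides on at least three separate occasions. Read GUS at two days and divide by the plain template's activity. Take the winner forward, because support for the right end is limited and your gene could behave differently.

If you need more efficiency, consider vCas9, or tethering through piggyBac repeats and integration-defective transposase on the Cas9 C-terminus. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of a hit, roughly 100 at an assumed frequency p of 3%. Finally, sequence both junctions from beyond the arms, and verify an intact insert and its segregation.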